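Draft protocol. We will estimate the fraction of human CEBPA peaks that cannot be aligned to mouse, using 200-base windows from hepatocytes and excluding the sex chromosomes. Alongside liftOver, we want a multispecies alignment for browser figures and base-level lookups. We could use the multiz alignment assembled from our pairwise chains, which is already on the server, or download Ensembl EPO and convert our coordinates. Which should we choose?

Comments. The choice matters beyond the figures, because one option descends from the data that you are already using. A derived resource inherits the omissions of its input. When the two agree that something is missing, you have largely heard the same opinion twice.

Here the input is your chain set, which lacks some alignable regions because of how its matches were anchored and filtered. Multiz would mostly echo liftOver's failures, lending false confidence to an inflated fraction. EPO is built by another route. It has holes of its own, but many fall in different places, so it is useful even if it maps no more peaks overall.

Choose EPO, and make it part of the estimate, so that a peak is non-alignable only when it fails in both sources.

1. Put peaks, chains and EPO on matching human and mouse assemblies.
2. Run liftOver with minMatch set to 0.1.
3. Look up every window in EPO, passing it if any base aligns to a mouse base rather than a gap.
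4. Tabulate both, liftOver only, EPO only and neither. Verify that shared placements coincide, and spot-check gene order around rescued peaks.
5. Divide the "neither" count by the total, and report that fraction.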